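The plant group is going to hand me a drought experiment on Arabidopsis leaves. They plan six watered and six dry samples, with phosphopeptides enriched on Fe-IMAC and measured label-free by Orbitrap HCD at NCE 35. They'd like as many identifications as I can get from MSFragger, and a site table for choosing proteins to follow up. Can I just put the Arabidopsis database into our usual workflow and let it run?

Before I reuse anything, I need to decide how to search phosphate, since much of it falls off at NCE 35. A hybrid search, with both a variable modification and labile offsets, sounds as though it would catch everything. But in human Orbitrap data at this energy, using only offsets gives about 15% more label-free matches than hybrid and about 30% more than a conventional search. Leaves may not give the same margins, so I'll check, with fully labile as my first candidate.

I'll take two watered and two dry runs and search them with variable-to-offset phosphate splits of 0:3, 1:2, 2:1 and 3:0, holding the database and tolerances fixed.

For 0:3, the essential change is to clear phosphate from the variable modifications altogether. Labile mode goes on, with offsets of 0, 79.96633, 159.93266 and 239.89899 Da restricted to S, T and Y. I also want delta mass localization and a fragment remainder of −18.01056 Da, for fragments that have shed phosphoric acid. I'll keep neutral loss removal enabled, as that remainder has the mass of a water loss, and enter no diagnostic or peptide remainder ions. Mass shifts get reported as variable modifications, and each search goes through Percolator to 1% FDR.

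The group needs positions, and summed offsets can't supply them for peptides with several phosphates. I'll therefore localize afterwards in PTMProphet, using lability mode without the phosphoric acid neutral loss.

Then I'll make a small table of matches, unique peptides and confident sites for each split, with singly and multiply phosphorylated peptides in separate columns. If 0:3 comes first without sacrificing sites, I'll use it for all twelve samples. If it doesn't, I'll take the strongest hybrid, or the conventional search if that wins, and make the drought site table from that.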